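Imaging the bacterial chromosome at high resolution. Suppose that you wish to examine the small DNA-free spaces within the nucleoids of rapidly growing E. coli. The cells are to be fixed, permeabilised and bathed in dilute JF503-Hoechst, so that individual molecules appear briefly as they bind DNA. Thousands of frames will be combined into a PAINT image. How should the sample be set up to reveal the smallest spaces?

The precision of each localisation depends on the photons collected, and rhodamine–Hoechst probes in fixed bacteria yield more in Tris with cysteamine (MEA) than in PBS. Although PBS gives usable pictures, changing buffer removes about a third of the uncertainty for JF503-Hoechst without appreciably altering binding times. The cause could be pH, salt, Tris or MEA, so keep the recipe whole. Thiols should be avoided when photoactivatable proteins are also imaged. For this DNA-only sample, freshly combine 100 mM Tris, 100 mM MEA and 10 mM NaCl, then adjust to pH 8.0.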